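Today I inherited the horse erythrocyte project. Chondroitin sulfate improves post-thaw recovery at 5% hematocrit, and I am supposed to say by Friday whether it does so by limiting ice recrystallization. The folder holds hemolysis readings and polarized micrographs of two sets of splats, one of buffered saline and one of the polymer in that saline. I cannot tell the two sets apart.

My first impulse is to answer no, but the protected tubes contained erythrocytes and these splats contained none. Cells can change an additive's behavior enough to reveal inhibition. So far, I can only say that the polymer shows none by itself.

I need to repeat the existing pair and add washed cells with and without polymer, both at 5%, using the protective dose. I will also try matched pairs at 2% and 8%. Without cells alone, I could mistake physical obstruction for a joint effect.

After 20 minutes at −8 °C, I will take G as the mean size of the ten biggest crystals per field, across three independent preparations. I am looking for G(polymer + cells)/G(cells) to sit clearly under both one and G(polymer)/G(saline). A sucrose sandwich time course will serve as confirmation.

There is little precedent, so I may find nothing. A negative at 5% would count properly against the mechanism. A positive would let me say that inhibition may contribute, though I still would not have shown that it improves recovery.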